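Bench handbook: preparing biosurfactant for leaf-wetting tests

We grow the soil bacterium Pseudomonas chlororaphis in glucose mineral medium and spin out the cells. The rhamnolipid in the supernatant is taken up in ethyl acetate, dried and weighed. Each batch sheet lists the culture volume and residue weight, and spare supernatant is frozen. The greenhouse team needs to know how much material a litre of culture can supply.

A residue weight arises only from material that reached the solvent. Rhamnolipid can leave the water almost completely yet apparently lodge in an interphase, a layer between the liquids, making the weight too low by half or more.

1. Assay the supernatant by HPLC to establish the starting mass.
2. Bring it to pH 3.0 with HCl, reversing any overshoot with NaOH. This matters most, because both excess and insufficient acid thicken the interphase.
3. Shake with one-fifth volume of ethyl acetate (30 minutes, room temperature, about 250 rpm) to transfer the product.
4. Centrifuge and measure both liquid volumes, since some solvent dissolves in water.
5. Take the clear top layer. Save any interphase, which may hold product.
6. Assay both liquids and multiply concentrations by volumes. Report organic mass divided by starting mass, because depleted water does not prove recovery.

The pH target rests on limited work with Pseudomonas putida. For our organism, first extract triplicates at pH 2, 3, 4 and 5, then adopt the value giving the best organic recovery and cleanest boundary.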